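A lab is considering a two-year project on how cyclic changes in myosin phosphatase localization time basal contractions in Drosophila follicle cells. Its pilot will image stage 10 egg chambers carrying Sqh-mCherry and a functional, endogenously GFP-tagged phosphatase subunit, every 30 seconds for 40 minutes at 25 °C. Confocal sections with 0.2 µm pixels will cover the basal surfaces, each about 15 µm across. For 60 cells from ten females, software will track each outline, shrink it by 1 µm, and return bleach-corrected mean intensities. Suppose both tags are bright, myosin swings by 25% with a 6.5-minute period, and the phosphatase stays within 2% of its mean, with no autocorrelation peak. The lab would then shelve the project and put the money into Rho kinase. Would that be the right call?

A flat trace could reflect poor sampling, but 30-second frames give thirteen points per cycle, and 40 minutes covers about six cycles. The myosin signal shows that the chambers are oscillating and that the imaging can follow them. A bright, functional, endogenous tag makes weak signal or overexpression an unlikely explanation, and a smooth bleach correction should not erase a 6.5-minute rhythm. The phosphatase mean is probably as steady as it looks.

That mean, however, reports the average amount within the outline, whereas the project concerns where the protein sits. A region 13 µm across contains roughly 3,300 pixels, all collapsed into one number. If, for illustration, a tenth of an evenly spread signal gathered onto fibers covering a tenth of that region, their intensity would rise by 90% and the rest would fall by 10%, with no change in the mean. A local swing much larger than myosin's 25% is therefore compatible with the result.

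Such movement would have to be fast enough. Even assuming a slow diffusion coefficient of 1 µm² per second, travel from edge to center takes on the order of ten seconds, against a period of 390. It would also have to stay mostly within the measured volume. Recruitment from deeper cytoplasm, or from the excluded rim, which holds about a quarter of the basal area, should alter the mean, so the result does limit those routes. But a confocal section is typically close to 1 µm thick and includes both the thin actomyosin layer and adjacent cytoplasm, so exchange between neighboring pools could go unseen. Myosin's changing mean does not guarantee that its regulator moves in the same way.

None of this shows that the phosphatase cycles, but it is clear that the measurement leaves a plausible form of the hypothesis untested. Shelving the project on this result would be the wrong call. The lab should first reanalyze the same movies at pixel resolution, rim included, measuring phosphatase enrichment on fibers relative to their surroundings as a function of myosin phase, and move the money only if that is also flat.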